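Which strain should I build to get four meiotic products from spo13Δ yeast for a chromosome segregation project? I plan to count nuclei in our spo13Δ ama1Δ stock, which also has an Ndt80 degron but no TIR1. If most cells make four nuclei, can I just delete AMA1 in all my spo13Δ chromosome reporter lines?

Most people would transfer the deletion alone, but those lines would still divide once. The rescue needs the tag. Even uninduced and without TIR1, it lowers Ndt80 about tenfold and restores the second division in about half of spo13Δ cells and most double mutants.

Treat it as a mutation. In one reporter line, score both mutants with and without it, and measure stage-matched protein with an Ndt80 antibody. To get mostly two divisions, transfer the tagged allele together with ama1Δ, and report your segregation results as belonging to that background.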